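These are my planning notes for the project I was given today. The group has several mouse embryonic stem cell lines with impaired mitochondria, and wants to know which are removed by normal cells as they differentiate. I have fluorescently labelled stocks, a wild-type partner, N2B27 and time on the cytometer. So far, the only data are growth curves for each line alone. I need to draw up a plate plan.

My instinct is to pack the wells so that the cells fight over food, but that gets the biology backwards. Amino acid shortage induces ATF4, and this stress response keeps the defective cells alive. Wild-type neighbours seem to make them take up more L-proline, which represses ATF4 and kills them. If a full well runs out of proline, I could wrongly call every line resistant.

Seeding density is therefore my main decision. I will centre the pilot on 20,000 total cells/cm², which means 40,000 of each genotype per well in a 12-well plate, and bracket it with half and double. The evidence for the trend is narrow and other labs' findings are mixed, so I need to see it myself. I also need to find where sparse cells stop thriving.

Each mixture gets monocultures at the same total density. Every well gets an identical volume of fresh medium daily, with about 0.2 mM proline. I won't force matters with an extra 0.5 mM, as that kills cells even without competitors.

Competition starts around day three, so I will count then and on day four. Expansion is the final count over the seeded count, and elimination is 1 − (mutant expansion in coculture / mutant expansion in monoculture). I will take forward the density with the most elimination and healthy monocultures. If the effect is faint, my first move will be fewer cells.

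Then I will check the mechanism. Day-three mutant ATF4 should be high alone and low in mixtures. Withdrawing proline for 48 hours from day one should restore ATF4 and survival while differentiation continues, and half the normal proline should bring killing back. Halofuginone at 20 nM should rescue too, though 10 nM might not.

Depletion in crowded wells is still an inference. Before claiming it, I will assay spent medium and test whether replacing the missing proline restores elimination.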